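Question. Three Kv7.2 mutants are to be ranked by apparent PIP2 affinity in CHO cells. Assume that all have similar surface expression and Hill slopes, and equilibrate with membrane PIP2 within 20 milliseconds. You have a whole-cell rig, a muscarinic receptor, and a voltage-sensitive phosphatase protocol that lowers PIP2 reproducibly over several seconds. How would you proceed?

Model answer. Both available methods infer binding from a response to withdrawal. When methods rest on one premise, they can agree simply because it is false for both. Here the premise is that current tracks the lipid level. Some Kv7 mutants resist both forms of depletion despite needing more PIP2, possibly because they lag behind it.

These channels, however, equilibrate about a hundred times faster than the lipid falls. None can lag appreciably, so a current that persists longer really is operating on less PIP2.

I would apply the same phosphatase protocol to each construct and compare decay half-times across cells, assigning the highest apparent affinity to the slowest decay.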